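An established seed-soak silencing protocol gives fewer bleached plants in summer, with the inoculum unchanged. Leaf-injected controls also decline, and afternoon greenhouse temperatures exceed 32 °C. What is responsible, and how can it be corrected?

Heat is the most likely cause. Agrobacterium T-DNA transfer works best around 19–22 °C and falls sharply near 28–30 °C, and many silencing vectors, particularly TRV, also accumulate and spread poorly in hot plants. The decline in leaf-injected controls points to something both methods share, so leave the soak itself alone.

Soak and co-cultivate at about 22 °C, then grow the plants at 22–25 °C by day and 18–20 °C at night, with 16 hours of light, until scoring. An air-conditioned room with LED shelves will do. If cool space is short, prioritise inoculation and the first 7–10 days, although silencing may fade after transfer. In the greenhouse, use 30–50% shade and evaporative cooling, and inoculate in the evening. Log temperatures at plant height, since sunlit leaves and dark pots can run well above the thermostat reading.

To confirm it, split one inoculated batch into three groups of about 20: cool throughout, cool for the first week only, and greenhouse throughout. Score at three to four weeks and test new leaves for vector by RT-PCR.

- If both groups that started cool recover, heat is blocking establishment, and a cool first week is enough.
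- If only the continuously cool group recovers, heat is limiting viral spread or silencing, and plants need cooling for longer.
- If none recovers and vector is absent, check the inoculum, since the same recipe can behave differently in a warm lab. Restreak from the freezer, grow at no more than 28 °C, use fresh acetosyringone and induce at about 22 °C.
- If vector is present but plants stay green, check the amplicon size for loss of the insert.

Avoid compensating with denser bacteria, which adds seedling damage without restoring transfer. If you can't keep afternoons below about 28 °C, borrow chamber space or schedule these experiments for spring and autumn.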